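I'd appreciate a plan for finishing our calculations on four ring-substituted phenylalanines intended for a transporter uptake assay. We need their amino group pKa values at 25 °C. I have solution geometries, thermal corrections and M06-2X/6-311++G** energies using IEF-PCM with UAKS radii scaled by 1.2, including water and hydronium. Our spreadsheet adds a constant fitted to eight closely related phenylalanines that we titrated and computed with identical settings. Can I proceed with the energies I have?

Yes, proceed with IEF-PCM. I would hesitate if you were reporting unfitted absolute values. Those tend to run high with this cavity, and D-PCM with compensation for charge outside the cavity then helps, apparently by removing some of the common error. Your spreadsheet's fitted constant already removes a common error. Once that is done, IEF-PCM can match or beat the alternative, so there is no reason to repeat the jobs.

1. Confirm that all twelve compounds use their lowest solution conformers and describe the same ionization, from zwitterion to anion. Check that the titrations share a temperature and ionic strength.

2. Add the thermal corrections to the solution energies. Form ΔG for donating the proton to water, in kcal/mol at 298 K, with all species at 1 M.

3. Obtain raw values from pKa = ΔG/1.364 − 1.74. Don't be alarmed if the eight references all sit above their measurements, because the next step deals with that.

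4. Subtract the raw value from the measured one for each reference, and take the mean. This is your constant. It also absorbs any error in water and hydronium, which contribute equally to every compound.

5. Refit eight times, withholding a different reference each time and predicting it from the rest. The root-mean-square of those prediction errors gives a working uncertainty, although it is approximate with a set this small.

6. Plot the residuals against measured pKa and substituent type. If one compound stands apart, inspect its conformer, proton placement and titration record. A constant cannot repair errors peculiar to one molecule.

7. Add the constant to your four new raw values, and treat differences smaller than your uncertainty as unresolved.

In your report, give the computational settings, the reference compounds and the fitted constant. Should you later need carboxyl values, calibrate those separately, since different groups can have different offsets.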